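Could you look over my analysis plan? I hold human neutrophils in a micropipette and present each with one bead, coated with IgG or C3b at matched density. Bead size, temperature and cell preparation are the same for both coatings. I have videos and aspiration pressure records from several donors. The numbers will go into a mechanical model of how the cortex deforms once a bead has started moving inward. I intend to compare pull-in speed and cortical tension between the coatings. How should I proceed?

Extract pull-in speed and cortical tension from the recordings you already have, because the micropipette is the right instrument for both.

Pipette delivery misleads when it is used to predict how often bound beads get engulfed. Held cells readily take up both coatings, although many bound C3b beads stay outside in suspension. That question calls for freely mixed samples and quenching of external bead fluorescence. Your model begins after the bead has started moving inward, so the chance of starting never enters it.

Go ahead and align the videos at the onset of inward movement. Track each bead relative to the cell body, and fit its speed over a consistently defined interval. Calculate tension from the aspiration pressure and the radii of the pipette and cell, using the law of Laplace. Summarize each coating within each donor, then report the paired differences with confidence intervals.

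If the coatings give similar values, it is reasonable to use shared parameters. Describe them as the mechanics of engulfment under way in pipette-held neutrophils.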